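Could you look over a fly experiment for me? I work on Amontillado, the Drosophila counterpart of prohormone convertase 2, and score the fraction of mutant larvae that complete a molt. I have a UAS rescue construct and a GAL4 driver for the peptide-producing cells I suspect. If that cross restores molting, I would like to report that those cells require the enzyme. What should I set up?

Add a knockdown or deletion of the native gene in those cells, because rescue alone cannot show requirement. In worms, transgenic convertases sometimes rescue from tissues with no detectable substrate, possibly through secretion. That evidence is limited, labs differ, and rescue is often cell-restricted, so check it directly in flies. Drive the enzyme in your candidate cells, another native site and a tissue that normally lacks it. Compare each with mutant siblings lacking the construct, and measure expression. Claim a requirement only where removing the enzyme impairs molting.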